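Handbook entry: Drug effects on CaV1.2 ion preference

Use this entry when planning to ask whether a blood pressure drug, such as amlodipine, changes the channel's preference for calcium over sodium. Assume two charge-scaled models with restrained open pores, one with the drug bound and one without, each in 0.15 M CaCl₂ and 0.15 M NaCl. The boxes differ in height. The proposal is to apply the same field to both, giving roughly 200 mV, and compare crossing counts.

1. Lower the target to about 100 mV. A charge-scaled CaV1 pore favors Ca²⁺ by tens to one there, but passes the ions about equally at 200 mV, perhaps because the stronger field weakens calcium's block of sodium. Both systems could then look unselective, hiding a real drug effect. Linear single-salt current–voltage curves offer no protection against this.

2. Set the field separately for each box. Use effective voltage = charge-scaling factor × input field × box height. With a factor of 0.75 and a 12 nm box, 100 mV requires 11.1 mV/nm. Identical fields in unequal boxes give different voltages, which can masquerade as a drug effect.

3. Collect events by running longer. Without drug, expect a few Ca²⁺ crossings per microsecond and about one Na⁺ crossing per ten microseconds. Tens of microseconds per system give only a coarse ratio, and a drug that slows permeation will demand more.

4. Count complete crossings after equilibration and put a confidence interval on each Ca²⁺:Na⁺ ratio. Use a method suited to small counts, such as an exact Poisson interval, because the few sodium events dominate the uncertainty.

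5. Divide the drug-bound ratio by the drug-free ratio and calculate an interval for that quotient. A wide interval spanning one calls for more sampling, since it is compatible with a substantial effect.

6. Report the results as model ratios at 100 mV. They should not be presented as physiological values, as even this voltage is likely to sacrifice some selectivity.

7. Allow a higher voltage only if, in both systems, its ratio matches the 100 mV ratio within narrow intervals. Two high voltages can agree after both have lost the preference.

For this drug comparison, book long runs of both systems at an effective 100 mV.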